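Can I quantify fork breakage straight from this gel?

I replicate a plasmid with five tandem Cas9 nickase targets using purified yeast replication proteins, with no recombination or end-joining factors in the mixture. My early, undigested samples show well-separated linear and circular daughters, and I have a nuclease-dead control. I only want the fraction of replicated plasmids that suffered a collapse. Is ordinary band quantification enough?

Yes, measure the background-subtracted linear (L) and circular (C) monomer signals and calculate f = 2L/(L + C). The factor of two appears because each collapse gives one daughter of each kind. Check that your nuclease-dead lane has little linear DNA.

Tandem targets cause trouble when you measure repair synthesis after collapse, which they can suppress in egg extract, probably through retained Cas9. Your mixture has no break-repair machinery to obstruct, and you are measuring only the breakage. Keep all five targets and quantify the gel as planned.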